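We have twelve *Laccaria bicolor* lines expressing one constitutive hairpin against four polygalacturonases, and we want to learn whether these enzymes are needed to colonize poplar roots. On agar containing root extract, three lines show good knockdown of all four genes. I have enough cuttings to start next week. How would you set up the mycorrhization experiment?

Choose your lines from colonized roots first. Genes silenced on root extract may escape, or exceed wild type, in living poplar. Evidence in mutualists is lacking, so check directly. Inoculate cuttings with all twelve lines, wild type and an empty-vector control, at least in triplicate, and harvest early and established mycorrhizas. Measure each target separately, normalize to stable fungal references, and compare with wild type in roots of the same age. Take forward several lines with all four genes reduced there. If one gene always escapes, redesign the hairpin or narrow your claim.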